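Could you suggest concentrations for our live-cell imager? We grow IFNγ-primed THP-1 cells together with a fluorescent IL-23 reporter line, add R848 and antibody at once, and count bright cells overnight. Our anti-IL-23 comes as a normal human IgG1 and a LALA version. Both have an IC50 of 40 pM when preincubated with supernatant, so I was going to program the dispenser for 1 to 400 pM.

That range could miss the LALA midpoint. Expect about 40 pM for the normal IgG1 and roughly 400 pM for LALA, allowing 200-800 pM. Preincubation gives antibody a head start, whereas IL-23 released continuously beside reporters appears harder to intercept. Normal IgG1 anchors to CD64 on the producers, which seems only to recover the lost potency. LALA cannot anchor, whichever instrument reads the plate.

Program twelve threefold dilutions from 80 nM for both. These estimates rest on limited evidence, so confirm both plateaus and run preincubated curves alongside.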